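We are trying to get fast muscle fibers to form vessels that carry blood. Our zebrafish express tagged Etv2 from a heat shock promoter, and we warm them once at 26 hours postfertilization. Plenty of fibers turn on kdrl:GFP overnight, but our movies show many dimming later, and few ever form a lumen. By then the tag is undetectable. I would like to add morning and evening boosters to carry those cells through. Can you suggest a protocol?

I would hold off on boosters, because they will probably cost you the green cells you already have. Native Etv2 also switches off after specification, so losing the tag does not show that your fibers need more. One or two inductions leave ectopic cells on day three, whereas four at 12-hour intervals leave almost none, even though kdrl is a direct target.

First, check this in your line. Use 38.5°C for 30 minutes, treating one group at 26 hours, another at 26 and 38, and a third at 26, 38, 50 and 62. Score all three at 72 hours beside reporter-only siblings that shared their baths. Those siblings should look normal.

Second, optimize the lone pulse by trying 22, 24, 26, 28 and 30 hours in different embryos. Beyond roughly that range, heating recruits no fresh fibers.

Third, time clearance and reporter onset. Expect the tag to fade about eight hours after heating, just as green appears. Measure the transcript too, since it lingers long enough to make twice-daily boosters nearly continuous.

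Fourth, learn what the dimming means. Follow individual fibers, stain for apoptosis and revisit the embryos after longer recovery. Score cardiac edema and normal intersomitic vessels in every group, since loss of their GFP points to toxicity or lost identity.

Fifth, judge success by lineage-labeled muscle cells in perfused vessels. Plan for roughly a quarter of fibers to light up and only a few percent to reach functional vessels. Your scarce lumens may therefore be normal. Survival and maturation require VEGF signaling, so examine that next.

Finally, if you have a driver that allows it, try continuous induction with and without withdrawal. Human cells in culture can convert through days of ETV2 exposure, for unknown reasons. The warning in fish rests on qualitative evidence from whole-body overexpression, so a weaker or muscle-restricted driver deserves its own comparison.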